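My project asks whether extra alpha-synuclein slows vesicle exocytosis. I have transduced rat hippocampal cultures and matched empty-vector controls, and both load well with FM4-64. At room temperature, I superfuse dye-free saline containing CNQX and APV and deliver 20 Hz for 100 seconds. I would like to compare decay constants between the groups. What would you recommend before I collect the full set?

Change the superfusate first. Include a β-cyclodextrin scavenger, either Captisol or Advasep-7 at about 1 mM, starting with the wash and continuing through the entire train. FM4-64 is slow to let go of membranes, and flow cannot sweep away molecules that are still bound. A vesicle can therefore fuse and return with much of its label. Your measured rate is roughly the true rate multiplied by the fraction of dye shed per fusion, so poorer dye escape could pass for slower exocytosis.

The benefit has varied between laboratories, so run three conditions in each group: FM4-64 without scavenger, FM4-64 with it, and FM2-10 with it. The first pair shows how much the scavenger matters. FM2-10 dissociates about thirty times faster, so if it adds no speed, clearance is probably adequate. Otherwise, improve clearance before proceeding.

Subtract the fluorescence left after the train, normalize to baseline, and compare decay constants only if fractional loss is steady across 20-second windows. A difference would mainly concern reserve vesicle recruitment, since the readily releasable pool empties within seconds.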